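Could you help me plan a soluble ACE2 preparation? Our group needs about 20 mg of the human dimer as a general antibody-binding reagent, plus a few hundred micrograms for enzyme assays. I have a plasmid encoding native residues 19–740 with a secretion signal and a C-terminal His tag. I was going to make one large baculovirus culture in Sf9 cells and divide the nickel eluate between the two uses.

Make two separate batches, using T371W for the large one. Wild-type ectodomain can remove its own tag through its zinc carboxypeptidase activity, so your single culture would probably secrete well and purify badly.

For the binding reagent, the mutation hinders substrate access and keeps the tag attached. Budget two to three liters at approximately 10 mg/L, with no EDTA, which would cost at least ninety percent of that yield.

For enzyme assays, retain wild type and add 1 mM EDTA together with the virus. Waiting until harvest is too late. Allow for no more than 1 mg/L.

These estimates rest on one construct design, so first compare anti-His and anti-ACE2 blots of pilot supernatants. Then infect at 2 million cells/mL and harvest around day four. Apply filtered medium to EDTA-resistant nickel resin, wash in 50 mM HEPES pH 7.5, 150 mM NaCl and 20 mM imidazole, and elute at 300 mM imidazole.

Confirm a 160–175 kDa dimer by gel filtration with light scattering. Reactivate wild type by diluting away the EDTA and assaying with 10 µM zinc chloride.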